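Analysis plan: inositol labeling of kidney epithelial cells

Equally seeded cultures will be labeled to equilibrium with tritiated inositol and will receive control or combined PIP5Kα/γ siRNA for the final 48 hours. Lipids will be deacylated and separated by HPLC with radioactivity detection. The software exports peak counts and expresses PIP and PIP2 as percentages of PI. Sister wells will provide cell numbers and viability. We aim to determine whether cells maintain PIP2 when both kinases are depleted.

We will first compare recovery-corrected PI radioactivity per cell between groups within each experiment. Limited evidence indicates that this knockdown can lower PI in viable cells, which would mask PIP2 loss and inflate PIP with any detector. Percentages will represent abundance only if the PI confidence interval excludes a shift that would change our conclusion. Otherwise, we will report each lipid per cell. If those values cannot resolve a 20% loss, we will declare the outcome undetermined, make no claim of compensation, and perform a 30-minute pan-PIP5K inhibitor dose series, reassessing PI.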